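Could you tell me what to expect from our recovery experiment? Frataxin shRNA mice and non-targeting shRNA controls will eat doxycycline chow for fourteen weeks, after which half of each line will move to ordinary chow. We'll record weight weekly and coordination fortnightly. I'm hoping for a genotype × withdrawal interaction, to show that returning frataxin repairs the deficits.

Many reviewers would ask about the general toxicity of expressing a hairpin, but your non-targeting line covers that.

What it can't cover is that your off switch also removes a biologically active compound. A stress that healthy animals absorb unnoticed can disable those with no reserve, so lifting it may benefit them alone.

Here the stress is doxycycline's inhibition of mitochondrial translation, and the animals short of reserve are probably your knockdowns. You may well get your interaction, then, but drug relief predicts it too, and you could credit frataxin with too much. Weight and coordination can improve while brain protein is only about a quarter of normal and heart and muscle have regained none. Other labs' findings are mixed, so you need to find out whether this applies to your mice.

To attribute recovery to frataxin, put it back with doxycycline unchanged. Use an AAV carrying shRNA-resistant cDNA, at a dose piloted to approach normal levels without overloading the heart. Randomize impaired mice to this or empty vector, and treat withdrawal as a secondary comparison. Follow them for about twelve weeks, sampling nervous tissue, heart and muscle at baseline, early and late. A benefit over empty vector would support your claim. If only the withdrawn mice improve, suspect a drug contribution, but check delivery, overexpression and neuron loss before concluding that frataxin doesn't help.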